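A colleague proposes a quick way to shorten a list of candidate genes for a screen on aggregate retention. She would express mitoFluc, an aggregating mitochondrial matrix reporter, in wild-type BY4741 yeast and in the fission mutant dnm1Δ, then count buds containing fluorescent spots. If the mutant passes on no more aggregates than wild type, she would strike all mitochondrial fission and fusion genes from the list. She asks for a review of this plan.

Her only mutant still has its fusion genes. In BY4741 with mitoFluc, dnm1Δ forms mitochondrial nets that hold most aggregates, and fewer buds inherit them. Yet dnm1Δ fzo1Δ, which also lacks a fusion gene, stays tubular and passes on aggregates more often than wild type. Her shortcut would therefore discard relevant genes.

She should image a mitochondrial marker first and, on seeing nets, add the double mutant. She should report both mutants, attributing the double mutant's defect to losing fission and fusion together. Keep these genes on the list.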